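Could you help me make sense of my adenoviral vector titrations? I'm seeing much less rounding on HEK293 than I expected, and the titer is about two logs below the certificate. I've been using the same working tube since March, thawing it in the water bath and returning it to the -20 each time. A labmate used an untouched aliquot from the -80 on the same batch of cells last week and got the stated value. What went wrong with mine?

Your working tube has most likely lost infectivity through months at -20°C and repeated thawing. Your labmate's result on the same cells largely clears both the cells and the original stock. Adenovirus keeps poorly at -20°C unless it's in a suitable high-glycerol buffer, and each cycle exposes it to concentrated salts and pH shifts. Time in the water bath adds to the damage, so a two-log loss is plausible.

The other possibility is a difference in how you two run the assay. Reading early, using overconfluent cells or making a dilution error can all lower the apparent titer. Check the certificate's units too, since particle counts commonly run 10 to 100 times above infectious titers, although your labmate's match makes that mix-up unlikely.

The quickest way to settle it is to titrate your tube alongside an untouched -80°C aliquot yourself. Seed about 10,000 HEK293 cells per well in a 96-well plate, use medium with 2% serum, and run tenfold dilutions spanning the expected endpoint, with eight wells each and uninfected controls. Change tips at every step and read at day ten, or as the certificate specifies. Hexon staining, or fluorescence if the vector has a reporter, will give you a comparison in about two days.

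If only the old tube is low, discard it. Compensating with more volume would load your cells with inactive particles. If both are low, go through the dilutions and scoring with your labmate and run a plate side by side.

When you open the fresh aliquot, thaw it just until the ice disappears, keep it on ice and divide it into single-use portions of at least 20 µL in low-binding tubes. Store them undiluted at -80°C, and titrate one so that your working value includes that extra freeze.

Finally, look back over experiments that used the old tube. Their real MOI may have been falling since March, so weak or negative results deserve a repeat.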